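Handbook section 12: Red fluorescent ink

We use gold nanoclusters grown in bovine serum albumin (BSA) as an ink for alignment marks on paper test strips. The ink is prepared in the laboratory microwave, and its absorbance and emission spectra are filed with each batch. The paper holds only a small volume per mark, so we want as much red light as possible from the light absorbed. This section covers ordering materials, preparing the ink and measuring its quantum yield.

1. Order BSA of at least 98% purity. This choice matters most, since a 96% grade can cost nearly a third of the yield, possibly because other proteins compete for gold. For use as supplied, choose albumin that has not been defatted. Defatted protein sounds cleaner, but bound fatty acids modestly brighten the clusters.

2. For the brightest ink, use ≥98% defatted BSA with six equivalents of palmitic acid, which raises its yield by about a quarter. The mass needed is 6 × BSA mass × 256/66,400. For 40 mg, use 62 µL of a 15 mg/mL ethanol stock. Benefits from larger doses or from supplementing ordinary BSA are not established.

3. Mix 1 mL of 40 mg/mL BSA with 1 mL of 10 mM chloroauric acid for 90 seconds. Add 0.2 mL of 1 M NaOH and stir for another 90 seconds. Microwave at 150 W for 10 seconds, then rest for 20 minutes. Add the palmitic acid beforehand or immediately afterward, since both work.

4. With each new lot, divide a fresh, unsupplemented batch and add 0, 1, 2 and 6 equivalents. Equalize the ethanol to exclude a solvent effect. This check matters because the guidance rests on one supplier and recipe.

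5. Store the ink at 4 °C and compare batches at matching ages. Undialyzed solutions peak around day four and fade by half in about a month, or sooner with defatted or less pure protein.

6. Excite dilute samples at 280 nm and integrate the band near 650 nm, leaving out protein fluorescence. Calculate QY = QYr × (I/Ir) × (Ar/A) × (n/nr)². Here I is integrated emission, A is absorbance, n is refractive index, and r marks the reference, such as tryptophan (QY 0.12). Check printed marks too, because a gain in solution may not survive drying.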